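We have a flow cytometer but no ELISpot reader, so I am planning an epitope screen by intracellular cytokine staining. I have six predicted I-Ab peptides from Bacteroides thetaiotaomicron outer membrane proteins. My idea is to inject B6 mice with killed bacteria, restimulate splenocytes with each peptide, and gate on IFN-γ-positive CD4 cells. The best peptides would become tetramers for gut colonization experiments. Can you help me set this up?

Make the peptides your immunogen and use killed bacteria for restimulation. After bacterial priming, a worthwhile specificity might occupy only 0.001% of CD4 cells, which would disappear into ordinary staining background.

Assign one peptide to each group, injecting 100 µg under the skin with 25 µg LPS in incomplete Freund's adjuvant. Keep adjuvant-only controls. On day 12, mix node and spleen CD4 cells with naive presenting cells. Split them among whole killed bacteria, matching peptide, irrelevant peptide, no antigen and a positive control. Allow several hours for bacterial processing before adding brefeldin A, which can impair presentation.

Subtract the unstimulated IFN-γ frequency. Choose candidates that outperform control mice with both peptide and bacteria, since only the bacterial tube shows that the expanded cells see a naturally generated epitope.

The supporting evidence is slim and comes from ELISpot, so optimize bacterial dose and timing against your controls. Finally, test two tetramers on magnetically enriched mesenteric node cells. Colonization should raise CD44-high CD4 binders above sham levels while CD8 staining stays minimal.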